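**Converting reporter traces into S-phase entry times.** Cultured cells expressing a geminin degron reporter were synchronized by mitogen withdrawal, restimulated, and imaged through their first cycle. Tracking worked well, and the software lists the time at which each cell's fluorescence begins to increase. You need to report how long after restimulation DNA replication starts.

Add a delay measured for your condition: entry = onset + delay − release time. Onset approximates replication in cycling cells, but runs about an hour ahead of detectable EdU in MCF10A cells recovering from starvation. To measure yours, end a movie with a 10–15 minute EdU pulse and immediate fixation, then bin cells by time since onset. The delay is where median EdU becomes persistently higher than in reporter-low G1 cells. The hour is known from only one line, so declare it as an assumption if you borrow it. Label uncorrected times as APC/C-Cdh1 inactivation.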